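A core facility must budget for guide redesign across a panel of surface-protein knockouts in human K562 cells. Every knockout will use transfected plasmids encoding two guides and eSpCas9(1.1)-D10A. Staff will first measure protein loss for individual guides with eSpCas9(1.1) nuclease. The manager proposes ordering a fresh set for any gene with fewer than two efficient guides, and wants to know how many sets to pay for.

**Why could this rule inflate the order?** A guide that is inefficient with the nuclease can still form a productive D10A pair, so one efficient guide may suffice.

**What should staff measure before counting?** They should measure nickase knockout with each weak guide joined to a strong one on the opposite strand, with PAMs outward, within about 100 bp. At matched total DNA, the pair should clearly beat either nick alone and the weak guide's nuclease score.

**Which genes need new sets?** Budget for those still lacking a useful pair after trying other partners, Sniper-Cas9-D10A or ordinary D10A.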